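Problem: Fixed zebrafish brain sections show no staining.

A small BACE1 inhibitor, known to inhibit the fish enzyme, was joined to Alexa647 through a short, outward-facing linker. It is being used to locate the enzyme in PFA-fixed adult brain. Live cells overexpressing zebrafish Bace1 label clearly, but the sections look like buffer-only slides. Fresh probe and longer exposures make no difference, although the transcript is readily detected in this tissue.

The only positive control is unfixed and overexpressing, a test that even a weak probe can pass. An inhibitor's dye acts as part of the ligand wherever the linker points, and Alexa647 can leave it about a hundredfold less potent than a sulfonated rhodamine would. Blank sections therefore need not mean absent enzyme. Measure conjugate and parent potency together against the fish protein. If potency has dropped, switch to Alexa488, accepting the extra autofluorescence. This preference may not transfer between species or inhibitors, so verify that the replacement stains fixed sections and that unlabeled inhibitor blocks it.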